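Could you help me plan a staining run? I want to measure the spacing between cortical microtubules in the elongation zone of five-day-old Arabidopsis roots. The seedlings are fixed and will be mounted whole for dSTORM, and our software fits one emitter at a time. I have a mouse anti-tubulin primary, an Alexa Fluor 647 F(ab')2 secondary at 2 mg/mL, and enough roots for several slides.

Most people would start with 1-10 µg/mL secondary, but in whole roots, out-of-focus dye and overlapping blinks can then prevent reconstruction altogether. Keep your primary near 1 µg/mL and start the secondary at 0.04 µg/mL, which is 1:50,000. Results vary between labs, so check 0.02, 0.04, 0.1 and 0.4 µg/mL on your own roots. Choose the concentration with the best localization precision that still gives continuous filaments, probably 0.04-0.1 µg/mL. Dilute further if haze persists, and step back up if filaments become broken.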